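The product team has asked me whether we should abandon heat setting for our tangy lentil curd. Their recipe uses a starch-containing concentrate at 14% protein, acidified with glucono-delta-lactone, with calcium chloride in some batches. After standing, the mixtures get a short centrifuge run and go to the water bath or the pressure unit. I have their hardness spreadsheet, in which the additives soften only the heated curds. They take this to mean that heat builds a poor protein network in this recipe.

What state is the mixture in when it reaches the centrifuge? It has been standing with acid, and sometimes calcium, so it may already be a delicate gel. Some tens of pascals of stiffness can trap bubbles. Those would coalesce in the bath and contract under pressure, leaving the heated curds easier to crush even with an equally good network. More hardness replicates would just repeat that bias.

So I need to see inside the curds, and I need a measurement less sensitive to holes. A knife and camera will cover the first need better than a tiny electron micrograph, provided I section every treatment. The storage modulus, G′, covers the second. I'll use a roughened plate, establish the linear strain range, and read all curds at 1 rad/s.

On the same batches, I'll check before setting whether G′ already exceeds the loss modulus, which would warn of air retention. After setting, I'll compress companion cores twice, recording hardness and the second-to-first force area ratio, or cohesiveness.

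What would persuade me that the team is right? Hardness and G′ falling together in curds free of visible holes would. Stable G′ with growing holes and falling hardness and cohesiveness would point me toward defects instead. Higher G′ and hardness together would support a reinforced network.

If holes track the additives, I'll remove air first, remix gently after the spin, and only then stir in the coagulants slowly. Fewer holes and restored hardness could save the heat process. I can't promise that, because the remedy is unproven and coarse aggregates may also soften curd.

I also want pH measured after the additions, with a matched control to isolate calcium's effect. And I'll weigh the expelled liquid, since pressure-set curds losing a mass fraction s could have their protein concentrated by up to 1/(1 − s). Until then, heat setting stays under consideration.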